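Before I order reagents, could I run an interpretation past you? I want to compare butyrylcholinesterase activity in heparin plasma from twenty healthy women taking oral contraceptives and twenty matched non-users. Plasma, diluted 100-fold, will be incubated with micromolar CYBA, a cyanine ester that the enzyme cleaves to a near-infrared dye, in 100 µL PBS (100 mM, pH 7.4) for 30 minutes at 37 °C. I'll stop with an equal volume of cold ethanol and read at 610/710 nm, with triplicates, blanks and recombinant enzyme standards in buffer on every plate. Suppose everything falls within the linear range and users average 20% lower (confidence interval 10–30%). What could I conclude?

The fluorescence reports released dye, whatever cleaved the ester. Human plasma contains essentially no carboxylesterase and very little acetylcholinesterase, but albumin has weak esterase-like activity and remains at roughly 6 µM after 100-fold dilution. If butyrylcholinesterase were unchanged, albumin would need to supply nearly all the signal and fall by about 20%. Its turnover is very slow, and contraceptives typically lower it by roughly a tenth or less, so this explanation is unlikely.

Plasma could also bind the dye or absorb light differently from buffer standards. However, dilution and long wavelengths minimise absorption, ethanol weakens protein binding, and any remaining effect should be similar in both groups. This matters more for absolute activities than for their ratio.

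The result would support plasma butyrylcholinesterase activity being about 20% lower in users, plausibly 10–30%, consistent with oestrogen's known effect on this liver-derived enzyme. It would be an association, and would not distinguish less enzyme from lower activity per molecule. Absolute values are best reported as recombinant enzyme equivalents.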